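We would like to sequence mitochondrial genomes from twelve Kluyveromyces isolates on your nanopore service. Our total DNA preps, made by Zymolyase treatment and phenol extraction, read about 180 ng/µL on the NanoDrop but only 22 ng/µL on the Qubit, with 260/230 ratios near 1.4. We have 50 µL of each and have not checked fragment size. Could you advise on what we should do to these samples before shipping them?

Please treat the samples with RNase, clean them up and check fragment size before shipping. Trust the Qubit, which puts each at about 1.1 µg of DNA. The eightfold higher NanoDrop reading is most likely RNA, while the low 260/230 suggests residual phenol, salt or wall polysaccharide, which can impair library preparation. Try the steps below on one or two samples first, as there is little to spare.

Add 1 µL of DNase-free RNase A at 10 mg/mL and incubate for 30 minutes at 37 °C. Then add 0.6 to 0.8 volumes of AMPure XP or equivalent beads, mix gently for 10 minutes, and wash twice with fresh 80% ethanol. Dry for only about 30 seconds and elute in 25 µL of 10 mM Tris, pH 8, for 15 minutes at 37 °C. Avoid vortexing, and expect to lose roughly 20 to 40%.

Aim for at least 20 ng/µL by Qubit, a 260/280 near 1.8, a 260/230 of 2.0 to 2.2, and a NanoDrop concentration within about twice the Qubit value, although ratios get noisy at this concentration. About 500 ng per isolate is generally enough for native barcoding.

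Check all twelve on a genomic TapeStation assay, or run about 50 ng on a 0.7% agarose gel. Most DNA should be above 10 kb, ideally above 20 kb. If a sample is mostly below 5 kb, stays dirty or yields too little, extract it again from spheroplasts with a gravity column such as a Qiagen Genomic-tip. Total DNA normally gives enough mitochondrial coverage, so there is no need to purify mitochondria, but avoid whole-genome amplification, which distorts coverage.

Keep the DNA at 4 °C and ship it overnight on cold packs in sealed low-bind tubes. Please include the species, volumes, new readings and gel image, and mention the phenol extraction.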